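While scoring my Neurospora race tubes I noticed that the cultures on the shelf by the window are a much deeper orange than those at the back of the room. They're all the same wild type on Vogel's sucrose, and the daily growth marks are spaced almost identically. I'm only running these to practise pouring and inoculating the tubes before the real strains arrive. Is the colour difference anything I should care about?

No, that's normal. The orange comes from carotenoids, and Neurospora makes more of them in response to blue light, so cultures by a window colour up more strongly than those in a dim corner. Your matching growth marks show that both sets are extending at the same rate, and suggest that your pouring and inoculation are consistent.

Position will matter more when the real strains arrive, because light also promotes conidiation and resets the circadian clock, and a windowsill swings in temperature. For growth rate comparisons, keep all the tubes together at a steady 25°C under the same lighting, with wild type alongside, and mark them at a recorded time each day.

If you'll be scoring circadian banding, give them about a day in constant light, then move them to constant darkness and mark the fronts under a red safelight, which doesn't reset the clock. Don't be surprised if ordinary wild type bands poorly, as clock work usually uses the band (bd) background, commonly on Vogel's with 0.1% glucose and 0.17% arginine.

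For now, carry on as you are. It's worth using one practice batch to try the incubator and marking routine you'll use for the real experiment, so you know how many days a tube lasts before the front reaches the end.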